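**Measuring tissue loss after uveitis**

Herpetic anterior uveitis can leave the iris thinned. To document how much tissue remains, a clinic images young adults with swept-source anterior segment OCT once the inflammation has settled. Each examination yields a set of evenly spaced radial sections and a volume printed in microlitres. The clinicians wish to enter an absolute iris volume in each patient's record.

Tissue that the software overlooks can be mistaken for tissue lost to disease. Even good images commonly have outlines that stop short at the shadowed root and the indistinct pupil border. The shortfall in older adults is around 3 µL, approaching a tenth of the iris, although the chamber is overstated by only about 1%.

Edit every section before recording a value. Give priority to the root, which must reach the ciliary body junction. Next include the pupil border and the full posterior pigment epithelium where it survives, and reposition the angle apex and anterior lens surface. A second observer should confirm the boundaries.

For each half-section, multiply the traced area by its centroid's distance from the scan axis. Add these products and multiply by π/N, where N is the number of full-width sections. An iris that becomes smaller warrants another look.

The usual shortfall may not hold in young or atrophic eyes. Before adopting any fixed adjustment, compare edited and unedited volumes in a sample of the clinic's own patients.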